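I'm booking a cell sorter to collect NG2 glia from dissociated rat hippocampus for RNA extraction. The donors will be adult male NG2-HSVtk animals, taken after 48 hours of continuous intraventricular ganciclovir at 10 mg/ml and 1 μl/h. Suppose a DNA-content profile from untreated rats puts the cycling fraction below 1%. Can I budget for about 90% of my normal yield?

Cut your expected yield to under 1% of normal. That regimen removes over 99% of hippocampal NG2 glia in these rats in two days and substantially damages neurons. The drug mainly kills dividing cells, but a resting profile doesn't cap how many divide once killing begins. Depletion varies from lab to lab, so check yours in sections by comparing infused-side NG2+/Olig2+ density between drug-treated and vehicle-treated transgenic littermates. Pericytes also carry NG2 and could fill an NG2-only gate. Run that histology before you reserve the sorter.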